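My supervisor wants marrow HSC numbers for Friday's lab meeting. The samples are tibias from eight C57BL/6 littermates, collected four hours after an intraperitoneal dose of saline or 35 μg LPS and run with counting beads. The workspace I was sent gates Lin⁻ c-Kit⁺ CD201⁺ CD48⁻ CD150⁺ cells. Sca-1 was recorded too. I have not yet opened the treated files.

I need to change that workspace first. By this hour, LPS has dimmed CD201 on HSCs without reducing their conventionally gated number, so I would be presenting an artificial crash.

I will put Sca-1 back, count live single Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ events identically throughout, and scale by bead recovery and the share of tibia stained. CD201 percentage and intensity get a separate slide. If negatives rise as positives fall, with the sum unchanged, that suggests altered expression. The gate's reliability is only lightly documented, so I will also overlay Sca-1 between groups.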